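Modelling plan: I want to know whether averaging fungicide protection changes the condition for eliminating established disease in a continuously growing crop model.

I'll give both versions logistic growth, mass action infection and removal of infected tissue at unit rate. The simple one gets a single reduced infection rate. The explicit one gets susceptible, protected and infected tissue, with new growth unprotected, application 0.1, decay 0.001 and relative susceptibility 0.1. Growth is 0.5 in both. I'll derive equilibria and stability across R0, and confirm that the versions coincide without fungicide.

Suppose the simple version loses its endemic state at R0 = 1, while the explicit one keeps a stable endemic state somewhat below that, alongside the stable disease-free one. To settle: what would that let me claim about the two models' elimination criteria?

I could claim that averaging protection changes the elimination criterion. In the simple model, R0 below 1 is enough. In the explicit model, it prevents invasion by a small inoculum, but guaranteeing elimination of established disease requires going below the lower threshold where the endemic branch ends.

The mechanism is turnover. Without disease, about 99% of tissue is protected. With disease, removed tissue is replaced by unprotected growth, which raises average susceptibility and sustains infection. A single fixed infection rate cannot represent that feedback.

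Could the bistable zone vanish if I followed transients, such as infection arriving during early growth? It could not, because a stable equilibrium attracts nearby trajectories by definition. Arrival time can affect which state is reached, but my question starts with established disease, and this crop grows continuously, with no harvest to reset it.

Agreement without fungicide will tie the difference to how protection is represented. For these parameters, I'll report both thresholds and conclude that averaging understates the control needed for elimination.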